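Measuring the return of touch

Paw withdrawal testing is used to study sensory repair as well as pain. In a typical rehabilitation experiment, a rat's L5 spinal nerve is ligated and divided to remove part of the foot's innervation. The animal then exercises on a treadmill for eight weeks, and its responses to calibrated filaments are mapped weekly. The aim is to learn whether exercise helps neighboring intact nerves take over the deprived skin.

Test whether L5 has reconnected before crediting its neighbors. Its axons can skirt an intact ligature in an easily overlooked, translucent strand, restoring conduction from the sciatic nerve by two weeks and reaching the foot by three to four. Withdrawal maps cannot separate these sources.

After the final behavioral session, anesthetize the rat and examine the ligature's ventral side microscopically. Record from centrally cut L5 dorsal root filaments, 30–50 µm thick, sampling most of the root while stimulating the sciatic nerve and probing the foot. Responses to probing demonstrate L5 reinnervation, although they do not prove that it causes withdrawal.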